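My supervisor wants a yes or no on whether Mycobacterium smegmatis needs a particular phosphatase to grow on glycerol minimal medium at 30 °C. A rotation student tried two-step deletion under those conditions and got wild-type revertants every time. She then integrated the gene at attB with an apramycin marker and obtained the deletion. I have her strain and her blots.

It is tempting to answer yes, but nobody has yet watched a cell try to grow without this phosphatase. Her procedure also demanded that the mutant form, hold its own in a mixed culture and survive counterselection. Taking away the remaining copy asks the question more directly.

Provided her blots show that copy is the only one, I can displace it with a hygromycin vector for the same site. One aliquot gets the bare backbone, and another gets an equal mass of backbone plus phosphatase. Both go on glycerol minimal plates at 30 °C with only hygromycin, and I must allow for very slow growth. Colonies still resistant to apramycin probably kept the gene, so they don't count. The rest need PCR and a Southern blot.

I'll answer yes if only the phosphatase construct displaces the resident. If the backbone does about as well per microgram, the answer is no, and I can passage without drug to isolate an unmarked null. If both fail, I have no answer until I try regulated depletion.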